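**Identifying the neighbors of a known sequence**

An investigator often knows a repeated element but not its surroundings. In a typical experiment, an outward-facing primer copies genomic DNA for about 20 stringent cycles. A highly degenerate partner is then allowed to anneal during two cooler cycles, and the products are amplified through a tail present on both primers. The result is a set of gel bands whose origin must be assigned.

Most people first count the degenerate primer's possible sites and conclude that background must overwhelm the gel. Yet few sites are ever used. Background depends on two inefficient priming events, while a linearly enriched junction depends on one. Discrete bands should therefore be read as junctions, provided neither primer alone produces them.

Protect this advantage by using one to three permissive cycles, and five at most. If the degenerate-only control shows bands, cut that number before resorting to nesting. The explanation remains inferred, so confirm representative bands by cloning and sequencing.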